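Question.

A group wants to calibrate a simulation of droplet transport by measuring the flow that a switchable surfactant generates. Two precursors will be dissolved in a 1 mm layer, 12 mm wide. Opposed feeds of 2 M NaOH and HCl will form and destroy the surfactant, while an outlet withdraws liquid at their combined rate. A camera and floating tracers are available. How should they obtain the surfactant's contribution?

Model answer.

A rising liquid level might seem the main threat, but the outlet balances the inflow.

More serious is that the agent is switched by adding other substances in quantity. Such additions can act directly, and their effects are then credited to the agent. For example, a sugar used to activate a replacement gene in bacteria can itself restore the missing trait, in some cases probably by bypassing the metabolic defect.

Here the acid and base are the sugar, and the surfactant is the gene. Fitting the entire velocity field to surfactant stresses would exaggerate them, and could calibrate the model on the wrong force.

These feeds can sustain paired vortices without surfactant, so flow away from the base inlet is not diagnostic. Buoyancy is a candidate, though unproven: it could approach 1 mm/s before dilution, against about 2 µm/s for pumping at 90 µL/h.

The group should run the complete mixture and two controls, each missing one precursor, with identical feeds, rate and depth. They should compare velocity maps averaged over about two minutes, treating any excess as only an estimate of the surfactant's contribution. Droplet clustering, which does depend on surfactant, should be scored separately. The simulation should reproduce the controls' circulation before any surfactant term is fitted.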